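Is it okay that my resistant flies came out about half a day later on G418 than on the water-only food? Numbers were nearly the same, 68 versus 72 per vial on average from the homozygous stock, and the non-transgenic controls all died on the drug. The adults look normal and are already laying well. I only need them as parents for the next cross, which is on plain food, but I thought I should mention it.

Yes, that's fine, and I'd go ahead with the cross. A half-day delay is a small effect, and resistant flies commonly develop a little more slowly on G418. Your 68 versus 72 adults is well within ordinary variation between vials, and the dead non-transgenic controls show that the drug is doing its job.

Since the adults look normal and are laying well, they don't need a recovery period, and there's no reason to change the dose or repeat the test. Their offspring will grow up on plain food, so I wouldn't expect the delay to carry over.

For future rounds, just allow an extra day when collecting from G418 vials, and start the drug vials a day earlier if you need their virgins to coincide with flies from plain food.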